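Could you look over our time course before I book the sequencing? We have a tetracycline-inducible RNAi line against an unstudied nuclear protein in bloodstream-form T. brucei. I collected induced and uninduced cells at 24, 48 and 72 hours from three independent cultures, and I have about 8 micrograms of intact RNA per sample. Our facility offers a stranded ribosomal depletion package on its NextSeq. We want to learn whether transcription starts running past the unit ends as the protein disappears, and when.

Order two libraries from every sample, because either preparation alone can miss a defect.

Depletion reveals broad antisense increases like the one after H4v loss, which poly(A) selection barely detects. Poly(A) selection reveals local peaks like those after base J loss, which depletion misses. The likely reason is that depletion retains ten to a hundred times more baseline antisense. If a share f increases k-fold, the overall ratio is 1 + f(k − 1), so a sixfold increase in a 2% share gives just 1.10. Extra reads cannot enlarge that, and your protein could cause either pattern.

1. Divide all 18 extracts between stranded oligo(dT) selection and stranded, random-primed depletion, giving 36 libraries. If money is short, drop a time point and keep both preparations.
2. If available, add J-null RNA as the poly(A) positive control and H4v knockout RNA as the depletion control, each with its parent.
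3. Count each strand along whole chromosomes in 5 kb windows at 1 kb steps, widening them if counts are low. Orient antisense by each unit's direction. Head-to-tail readthrough will appear as sense.
4. Convert to reads per million mapped, then divide induced by uninduced for each time and preparation. Avoid normalizing to total antisense or unit interiors, which cancels a uniform rise.
5. Plot the ratios over unit boundaries, and record the onset of terminal peaks and unit-wide increases separately.
6. Verify that sense coverage holds steady, particularly at 72 hours. Compare uninduced antisense between preparations too, since the background range above rests on limited evidence.
7. Label every finding with its RNA fraction, and inspect both before calling any time point unaffected.

A change confined to poly(A) RNA could also reflect processing or stability, so you would need nascent RNA measurements to establish readthrough.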